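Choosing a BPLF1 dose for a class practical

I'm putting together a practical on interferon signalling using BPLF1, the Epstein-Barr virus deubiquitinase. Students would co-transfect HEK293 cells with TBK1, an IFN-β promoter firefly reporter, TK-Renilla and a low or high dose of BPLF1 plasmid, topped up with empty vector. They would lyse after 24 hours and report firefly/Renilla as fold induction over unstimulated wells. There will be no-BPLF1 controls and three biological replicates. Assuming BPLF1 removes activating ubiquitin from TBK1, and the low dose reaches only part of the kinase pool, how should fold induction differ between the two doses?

Let's draw the chain first: TBK1 phosphorylates IRF3, IRF3 switches on the IFN-β promoter, and we read firefly light. Overexpressing TBK1 starts this without any infection. On our assumption, BPLF1 strips activating ubiquitin from the kinase, so the output depends on how much TBK1 escapes it. At the low dose, some escapes and keeps signalling. Adding more BPLF1 should reach more of that remaining pool.

Now, could we get a falling signal simply because BPLF1 depresses expression generally? It is an active enzyme with other cellular targets, so that's a fair question. But we hold total DNA constant and divide by Renilla from the same cells. If both luciferases fell by half, our ratio wouldn't move. To fake a severalfold inhibition, a general effect would have to hit firefly severalfold harder than Renilla, or sharply reduce TBK1 production while sparing Renilla. Modest differences between promoters are plausible, but one that large is unlikely at ordinary doses over 24 hours. We can have students look at their raw Renilla counts, which would expose an overloaded or unhealthy well.

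We might also wonder whether both doses would flatten the response, leaving nothing to compare. That would require the low dose already to disable nearly all the kinase, and we've specified that it reaches only part. There is room for a further drop, although doubling the plasmid needn't halve the signal.

So we expect lower fold induction at the high dose than at the low dose. On the board, TBK1 without BPLF1 gets the tallest bar, low-dose BPLF1 an intermediate bar, and high-dose BPLF1 the shortest, moving towards the unstimulated value of one without necessarily reaching it. The exact heights depend on expression, but that order is what students should predict.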